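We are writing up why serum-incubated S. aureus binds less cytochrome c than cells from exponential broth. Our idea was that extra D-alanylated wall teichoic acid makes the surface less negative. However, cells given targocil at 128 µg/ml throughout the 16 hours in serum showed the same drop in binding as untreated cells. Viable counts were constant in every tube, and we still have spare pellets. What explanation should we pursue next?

Results like these can arise when non-dividing cells keep accumulating D-alanylated teichoic acid despite an export inhibitor that works well in broth. Your idea therefore remains untested. Extract equal cell numbers from those pellets, quantify polymer by native electrophoresis with alcian blue, and assay D-alanine enzymatically. Calculate (inhibitor − broth)/(serum − broth); a successful block gives roughly zero. Then repeat with separate, sublethal TarO inhibitor treatments, starting at 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin. Evidence for these doses is limited, so verify them the same way before comparing cytochrome c binding.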